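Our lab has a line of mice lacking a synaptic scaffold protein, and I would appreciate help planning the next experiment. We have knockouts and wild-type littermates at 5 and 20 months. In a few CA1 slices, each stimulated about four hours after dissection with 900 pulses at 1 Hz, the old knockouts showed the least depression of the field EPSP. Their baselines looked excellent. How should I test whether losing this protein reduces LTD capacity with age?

First find out whether the old knockouts catch up later in the day. In rats, the ability to express 1 Hz LTD builds for hours after slicing, and age slows the process. At four hours you may be comparing groups at different stages of that rise, despite equal waits and excellent baselines. Genotype might affect its speed too.

Begin with a pilot in all four groups. Treat dissection as zero, stimulate separate slices from three to beyond seven hours, and graph LTD against train time. Choose a period in which every curve is flat. Expect roughly 5–7 hours, but trust your own curves, because that estimate comes from male rats in a single laboratory. Warmer recording, more calcium or a different induction protocol could also shift it.

For the main experiment, incubate slices for at least five hours at 28–30°C. Use carbogenated solution with 124 mM NaCl, 3.5 mM KCl, 2.5 mM CaCl₂, 1.5 mM MgSO₄, 26.2 mM NaHCO₃, 1.2 mM NaH₂PO₄ and 11 mM glucose. The calcium-to-magnesium ratio should exceed 1.5, or LTD may come late and stay small.

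Record submerged in the same solution at 25–28°C, allowing at least 10 minutes each for stabilization and baseline. Deliver the train within your window, which will fit about two slices per rig. Balance the times, since a group recorded later can look more plastic.

Express LTD as 100 × (1 − slope 30–40 minutes post-train / baseline slope). Model genotype, age, elapsed time and their interactions, with slices nested in mice. Confirm blockade by 80 µM D-APV in that window.

You can probe the early gap with 100 µM D-serine in additional slices, where rescue would point to weak co-agonist site activation. Do not include it by default, as it can inflate late LTD in aged tissue.

A gap that persists at plateau supports reduced capacity. One that closes suggests delay, which could still matter in the animal, so publish the early and late windows separately.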